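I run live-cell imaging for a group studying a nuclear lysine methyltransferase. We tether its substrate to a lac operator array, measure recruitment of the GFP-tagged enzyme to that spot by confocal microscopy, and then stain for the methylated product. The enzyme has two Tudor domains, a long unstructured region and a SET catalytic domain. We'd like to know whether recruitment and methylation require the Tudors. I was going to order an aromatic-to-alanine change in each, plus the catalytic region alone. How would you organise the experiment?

Put a different construct first: the enzyme with both Tudor folds removed and the whole unstructured region retained. Take the boundaries from a structure prediction.

Your two variants could both fail even if the Tudors are unnecessary. Mutated Tudors might fold badly or get in the enzyme's way, while the catalytic fragment lacks a region that might contact the substrate. Their agreement would look convincing without settling anything.

Image the new construct alongside wild type, GFP alone and a catalytically dead enzyme. Confirm that it enters the nucleus, compare cells of similar nuclear brightness, and score GFP enrichment and methyl staining separately.

If both signals remain, the Tudors aren't required at your array, and that verdict outranks a failed alanine mutant. They could still matter at endogenous levels or for other substrates. If a signal vanishes, shift the cut and check folding before drawing a conclusion.

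This precaution rests on limited evidence from another enzyme class, so image your alanine mutant afterwards to see whether the two designs disagree for yours.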